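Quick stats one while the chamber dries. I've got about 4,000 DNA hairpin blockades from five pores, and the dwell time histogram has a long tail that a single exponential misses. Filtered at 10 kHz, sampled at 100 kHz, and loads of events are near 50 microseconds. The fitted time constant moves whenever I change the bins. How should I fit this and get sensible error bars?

Fit the unbinned dwell times by maximum likelihood, starting with two exponentials and a short-time cutoff. That removes the bin dependence.

Your filter's rise time is about 33 µs, so 50 µs events are distorted and many shorter ones are missed. Keep events longer than t_min, about 70 µs, and maximise the summed log of p(t) = Σ (a_i/τ_i) exp(−(t − t_min)/τ_i), with weights summing to one. Use several starting guesses. The weights describe only the retained events.

Repeat with cutoffs of 100 and 150 µs. If the fast constant drifts or falls well below the cutoff, report it as unresolved and record at higher bandwidth next time, sampling at least five times the filter frequency.

Compare one, two and three components by BIC, then check the fit against a survival plot or a histogram of log dwell time with a square-root count axis.

For error bars, fit each pore separately, since pooling different pores can itself create a tail. Report the mean with a 95% interval of ±2.78 standard errors across the five pores, preferably working in log τ. Bootstrap events within each pore about 1,000 times for the individual intervals. If one pore has too few slow events to fit, use a pooled fit and refit leaving out each pore in turn for jackknife errors.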